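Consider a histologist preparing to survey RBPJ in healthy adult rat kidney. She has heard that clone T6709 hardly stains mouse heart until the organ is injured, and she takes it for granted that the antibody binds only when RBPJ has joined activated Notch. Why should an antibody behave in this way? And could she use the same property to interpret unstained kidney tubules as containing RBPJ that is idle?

The customary practice of interpreting a single stain fails here, since a blank tubule cannot distinguish missing protein from undetected protein. Resting adult mouse heart contains RBPJ but is almost negative with T6709. Pressure overload or infarction brings strong staining, with little change in the total-RBPJ signal.

The reason is less secure than the observation. Forcing Notch activation in cardiomyocytes suffices to produce strong T6709 staining, which favours recognition of the activated complex, though an antibody of low sensitivity might give a similar picture. A blank nucleus therefore does not establish that Notch is inactive.

Nor does mouse heart predict rat kidney, particularly as results vary from one laboratory to another. Serial sections of healthy kidney should be stained with T6709 and with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal, after checking species reactivity. No-primary controls are essential, since anti-rat secondaries also bind the tissue's own immunoglobulin, and knockout material should be added where obtainable. Unless T6709 also gives clear, specific staining, she should conduct the survey with the total-RBPJ antibody.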